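Weaken a contact holding the adhesion protein vinculin shut, see that it still forms no droplets with its partner talin, and you might call that contact irrelevant. In fact, two contacts keep vinculin closed, and either suffices.

Similarly, the drug fosmidomycin stops malaria parasites making certain essential lipids, yet looks less potent in human plasma, from which they scavenge a substitute. In both cases, a backup preserves the outcome and makes the disabled part seem minor.

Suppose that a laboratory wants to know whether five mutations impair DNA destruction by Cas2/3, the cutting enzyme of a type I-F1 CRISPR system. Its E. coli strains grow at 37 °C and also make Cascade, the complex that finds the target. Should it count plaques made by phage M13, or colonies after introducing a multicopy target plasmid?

Here too, one part is disabled and only the outcome is counted. Cutting corresponds to the parasite's own synthesis, and target binding to its scavenging. Cascade alone can suppress M13 plaques, so a dead enzyme could look normal, and equal protection says nothing about retained activity.

Vinculin's second contact can be mutated away, but Cascade must stay, because Cas2/3 needs it to find DNA. The laboratory should choose the plasmid, where efficient interference requires Cas2/3, and measure Cascade's partial effect in a strain lacking the enzyme. It should divide non-target by target colonies per microgram in three independent experiments, include wild type, and credit mutants only with interference above the Cascade-only level.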